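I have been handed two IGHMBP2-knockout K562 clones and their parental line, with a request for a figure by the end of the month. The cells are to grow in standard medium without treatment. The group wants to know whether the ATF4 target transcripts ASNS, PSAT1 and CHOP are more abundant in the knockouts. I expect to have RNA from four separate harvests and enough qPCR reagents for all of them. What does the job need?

This genotype makes me pause, because its ATF4 translation readouts can be modestly up with no detectable induction of targets. If I were supposed to exclude a mild integrated stress response, flat qPCR would be inadequate, and I would need a dual-color ATF4 reporter with inhibitor and re-expression controls.

But the request is about the abundance of three transcripts. qPCR measures exactly that. A reporter could rise while all three stayed put, so it would not answer the group's question. I can do the ordinary experiment.

First, I will keep density and time since feeding the same across lines. Nutrient depletion can induce these genes, so an overgrown flask is my most avoidable source of error. Each harvest will include the parent and both clones.

Second, I will prepare a separate parental well with 250 nM thapsigargin overnight, to show that my assays can register a large induction.

Third, I will extract RNA, remove genomic DNA and reverse-transcribe equal amounts. I will check primer efficiencies and include no-template and no-reverse-transcriptase wells, along with two reference genes whose stability I have verified across the lines.

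Fourth, I will average technical replicates and calculate ΔCt as target Ct minus mean reference Ct. Subtracting the parental ΔCt from the same harvest gives ΔΔCt, and 2^(−ΔΔCt) gives the fold change.

Finally, I will analyze ΔCt values with harvest as a blocking factor, allow for testing three genes, and show each clone separately with confidence intervals.

I expect little or no increase in this background. If that is what I see, the caption will say that these transcripts were not detectably induced, and its claim will stop at those transcripts. A reproducible rise in both clones will be reported as higher abundance. I am ordering the primers today.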